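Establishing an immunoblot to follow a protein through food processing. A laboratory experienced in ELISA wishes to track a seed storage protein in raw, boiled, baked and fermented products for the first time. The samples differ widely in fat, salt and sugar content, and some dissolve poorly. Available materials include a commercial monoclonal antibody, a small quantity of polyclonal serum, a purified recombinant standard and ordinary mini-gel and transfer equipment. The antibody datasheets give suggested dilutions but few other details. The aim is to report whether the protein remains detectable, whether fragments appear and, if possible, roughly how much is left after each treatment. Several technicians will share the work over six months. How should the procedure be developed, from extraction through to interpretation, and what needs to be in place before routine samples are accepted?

Develop the extraction first, because processed protein that stays insoluble looks like protein destroyed. Defat fatty samples, then heat 50 mg in 1 mL of Tris buffer containing 2% SDS and 50 mM DTT. Re-extract pellets in 8 M urea without heating, precipitate salty or sugary extracts, and use a compatible protein assay.

Start with 10 µg per lane on gradient gels, 0.2 µm membranes and a total protein stain. Titrate both antibodies around the datasheet dilutions. The polyclonal is likelier to detect fragments, so aliquot and budget it. Choose blot conditions using raw and processed extracts made with and without DTT. Some monoclonals need intact disulfides, while others can miss unreduced natural protein yet still detect the recombinant.

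Before accepting samples, establish spike recovery, detection limit, linear range and blanks for each matrix. Fix a written protocol with acceptance criteria, and confirm that technicians agree on blinded samples.

Include standards and a raw reference on every blot. Report approximate immunoreactivity relative to that reference, per gram of seed ingredient, since lost signal proves neither absence nor loss of allergenicity.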